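An amyloid researcher would naturally assume that less dye fluorescence means fewer fibrils. Yet amyloid-beta mixed with an amphipol polymer can form abundant fibrils that the dye hardly registers. One possible explanation is that polymer clings to them and keeps the dye out.

A cell biologist might similarly take weak surface labelling to mean that a protein never left the cell's interior. Mouse TMC1 does reach the surface, but the groups that should accept the label probably lie against the membrane or are otherwise engaged. Each readout depends on access as well as quantity.

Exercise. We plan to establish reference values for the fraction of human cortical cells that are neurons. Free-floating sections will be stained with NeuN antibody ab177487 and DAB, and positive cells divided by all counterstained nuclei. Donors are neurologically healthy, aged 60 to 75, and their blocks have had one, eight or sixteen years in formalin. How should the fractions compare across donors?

Solution. The numerator requires a particular site to remain open after widely varying treatment. If it closes, cells drop out of the numerator while remaining in the denominator. The antibody corresponds to the dye or surface label, and cross-links may be the obstruction. The fraction could therefore collapse in the eight-year and sixteen-year blocks, with neurons misclassified as other cells.

The timing is a fact about this antibody, which performs well at one year but can show almost nothing from five. Another monoclonal, ab104224, can reveal neurons after twenty, so choose by performance in old tissue. Since not every laboratory sees the same effects, compare both on adjacent sections from the one-year and sixteen-year blocks, using ab104224 at 1:5,000 for eighteen hours. It should recover the missing neurons. Some fading of NeuN and Nissl stains can remain, so report reference values by fixation duration.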